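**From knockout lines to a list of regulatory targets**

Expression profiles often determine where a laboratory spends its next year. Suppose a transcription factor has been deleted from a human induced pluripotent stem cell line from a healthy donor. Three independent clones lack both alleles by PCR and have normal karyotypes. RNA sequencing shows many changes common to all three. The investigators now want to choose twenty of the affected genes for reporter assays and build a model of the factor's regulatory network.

A target list is only as reliable as the assumption that the deletion caused the shared changes. Donor cells are heterozygous, and editing can leave long chromosome segments homozygous without altering the karyotype. If this helps cells survive the deletion, every clone may carry it. Newly homozygous regulatory variants then produce reproducible expression changes, which taking the overlap between clones preserves.

Before ranking anything, sequence genomic DNA from the immediate parent, each knockout, and single-allele and unrelated edits made by the same method. Wherever the parent is heterozygous, compute alternate reads / total reads and plot it along the chromosomes. A sustained move from one half to zero or one indicates loss of heterozygosity. Check dosage in roughly 500-base windows as 2 × window depth / median nuclear depth. Tracts equally common in controls implicate editing, while tracts peculiar to knockouts suggest selection.

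Proceed with clones that retain parental heterozygosity and lack other suspect changes. If none qualifies, discarding genes inside the tracts is insufficient, because variants there can affect genes elsewhere. Choose targets by comparing each knockout with its own add-back, or use sequenced single-allele deletions. Even after rescue, the model should not assume that the original cells can live without the factor.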